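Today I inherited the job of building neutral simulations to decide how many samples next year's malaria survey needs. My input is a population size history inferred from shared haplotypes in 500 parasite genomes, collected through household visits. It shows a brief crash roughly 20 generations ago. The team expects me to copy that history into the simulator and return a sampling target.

Copying the crash could build an artifact into our target. Even perfectly called segments younger than 1.5 generations can depress IBDNe estimates there. Deleting them largely flattens simulated dips, but I cannot age ours, and longer cutoffs keep them while damaging older estimates.

I will calculate pairwise sharing over map length and refit after pruning at 0.5, 0.35 and 0.25. Findings differ between labs, so I must test this unvalidated shortcut on matched smooth simulations, watching for inflated recent sizes. Without independent support for the crash, I will use the broad trend.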